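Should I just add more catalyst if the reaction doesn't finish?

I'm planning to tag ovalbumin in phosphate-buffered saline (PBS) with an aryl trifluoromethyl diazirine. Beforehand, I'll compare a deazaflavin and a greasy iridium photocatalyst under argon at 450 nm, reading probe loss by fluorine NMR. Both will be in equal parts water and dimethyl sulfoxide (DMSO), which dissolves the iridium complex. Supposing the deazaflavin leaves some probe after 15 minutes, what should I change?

**Best answer:** Most people would raise the loading, but that tunes the reaction for a solvent your ovalbumin won't be in. Change the medium first. With this type of diazirine, one deazaflavin falls just short of completion after 15 minutes in half DMSO, although about 5 minutes suffices in PBS. If yours acts likewise, your screen will undersell it.

Put 10 µL each of 10 mM probe and 1 mM catalyst, from DMSO stocks, into 1 mL of PBS at pH 7.4. Seal, sparge with argon for 10 minutes, and illuminate for 1, 2, 5 or 15 minutes with a 30 W, 450 nm LED. Read the NMR against an internal standard and a dark control. Use a water-soluble iridium competitor, and confirm the winner on ovalbumin.

**Follow-up:** What does DMSO actually do to it? Would another explanation change your advice?

**Reply:** Under light, that deazaflavin oxidises DMSO to dimethyl sulfone and decomposes more than in PBS. The oxidation probably hastens its loss, though polarity or missing buffer could contribute. Testing in your working medium is right in every case, so use PBS.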